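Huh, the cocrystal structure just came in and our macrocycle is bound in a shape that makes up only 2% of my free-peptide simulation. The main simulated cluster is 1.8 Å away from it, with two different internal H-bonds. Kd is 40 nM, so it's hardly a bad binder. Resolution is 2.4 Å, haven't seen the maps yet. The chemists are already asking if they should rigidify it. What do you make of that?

Those results are quite compatible. A 2% population corresponds to a conformational penalty of about 2.3 kcal/mol, which good protein contacts can readily repay. Perfect preorganization would gain at most about 50-fold, taking 40 nM to roughly 1 nM. Rigidifying is therefore worth exploring, though real gains are usually smaller and that estimate depends on the 2% being right.

I'd work through it in this order:

1. Look at the maps. At 2.4 Å the overall ring shape is usually clear, but amide orientations, and hence those two H-bonds, can be ambiguous. Ask for an omit or polder map, and check B-factors, ligand geometry and crystal contacts. Try fitting your main cluster into the density too.
2. Test the 2%. Run at least three free simulations from each shape, ideally with enhanced sampling, and compare their omega angles. Dependence on the start means poor sampling. Try a second force field as well, since a 1 kcal/mol error shifts that population about fivefold.
3. Check the free macrocycle by NMR. Look for ROEs unique to each shape, supported by couplings and amide temperature coefficients. If the bound form already dominates, rigidifying has little affinity to offer.
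4. Design against the bound shape. Consider N-methylation where an NH has no bound-state partner but stabilizes the competing conformer, alpha-methylation at helical torsions, a D-residue at positive phi, or a bridge between solvent-facing side chains. Simulate candidates and favour those that enrich the bound shape without disturbing contacts.

Tell the chemists yes, provided the density holds up, starting with four to six single changes. Include a control that favours your main simulated cluster, which should bind more weakly. Track solubility and permeability alongside Kd, because the free conformer's internal H-bonds may be helping it cross membranes.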